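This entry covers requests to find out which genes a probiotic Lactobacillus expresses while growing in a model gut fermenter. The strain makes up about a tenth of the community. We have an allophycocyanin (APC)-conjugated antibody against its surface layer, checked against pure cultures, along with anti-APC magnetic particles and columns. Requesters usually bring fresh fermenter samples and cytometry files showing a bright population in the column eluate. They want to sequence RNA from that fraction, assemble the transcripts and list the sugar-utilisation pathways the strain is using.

The detail to notice is that every transcript in the eluate will be credited to one organism that grew among many. Other species can adhere to it and be captured however specific the antibody is, so their pathways could end up on its list. Column washes leave attached cells in place. Release them with trypsin after bead binding and before loading.

1. Label with the APC antibody for 15 minutes at room temperature. Wash at 13,000 × g for 5 minutes to remove free antibody.
2. Resuspend in 100 µL PBS with 2 mM EDTA and 3% heat-inactivated fetal bovine serum. Add 10 µL anti-APC particles for 15 minutes at 4 °C to make the labelled cells magnetic.
3. Wash in separation buffer with the same spin. Remove the supernatant thoroughly, since leftover serum inhibits trypsin.
4. **Digest in about 500 µL of 0.25% trypsin-EDTA for 15 minutes at 37 °C.** The attachments appear to involve surface proteins, and this exposure can break them while preserving fluorescence and magnetic capture.
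5. Load a conditioned column in the magnet and wash three times with separation buffer to clear the freed cells. Save the flow-through so that lost target can be detected.
6. Remove the column from the magnet to release the target, and elute in 500 µL buffer.

Support for this treatment is limited to one strain and antibody, so first process halves of one labelled sample with and without it. Examine eluates and flow-throughs by cytometry, gated on pure cultures, and confirm surface labelling by microscopy. Non-fluorescent eluate events should decline while target recovery holds. Shorten the digestion if recovery suffers. Plate and sequence the eluate too, because a mixed clump registers as one positive event.

Finally, warm handling can itself alter transcription. Compare processed and unprocessed pure cultures before attributing an expression pattern to life in the fermenter.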